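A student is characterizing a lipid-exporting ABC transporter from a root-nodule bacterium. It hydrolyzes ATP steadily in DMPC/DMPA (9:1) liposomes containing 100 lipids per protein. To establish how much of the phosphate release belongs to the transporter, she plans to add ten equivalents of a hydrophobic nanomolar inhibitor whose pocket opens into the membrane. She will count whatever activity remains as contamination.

**1. What result should she expect?**

She should provisionally expect near-control activity, even from pure transporter. Such inhibitors can need roughly 30 times more compound in DMPC/DMPA than in POPE/POPG, possibly because they enter the bilayer poorly. The remaining activity therefore cannot simply be assigned to contaminants. Evidence for this shift is narrow, so she must check her own system.

**2. How should she check?**

She should also reconstitute into a mixture resembling her bacterium's membrane, keeping 100 lipids per protein. She then titrates both preparations from one to at least 300 equivalents, preincubates for one hour at room temperature, and normalizes each to its own solvent control. She should adopt the lipids that allow low-dose inhibition while preserving basal activity.

**3. Why not just add more inhibitor?**

Its maximum membrane mole fraction is R/(R + L), where R and L count inhibitor and lipid molecules per protein. At 300 equivalents, that is 300/400, or 75%. Lost activity could then reflect aggregation or a damaged bilayer.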